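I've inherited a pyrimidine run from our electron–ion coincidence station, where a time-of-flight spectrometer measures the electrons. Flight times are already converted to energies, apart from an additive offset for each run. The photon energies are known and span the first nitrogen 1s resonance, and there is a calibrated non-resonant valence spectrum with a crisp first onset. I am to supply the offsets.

Timing the electrons changes nothing about the molecule. Its nuclei still move before decay, so the origin behind that crisp onset may become unrecognisable. I should anchor on the most stable envelope, even a broad one. After broadening the direct spectrum to our resolution, I will compare each isolated participator band in every run and keep the one that deforms least while remaining measurable. Each offset to add is then the photon energy, minus that band's peak binding energy in the direct spectrum, minus the same peak's measured kinetic energy.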